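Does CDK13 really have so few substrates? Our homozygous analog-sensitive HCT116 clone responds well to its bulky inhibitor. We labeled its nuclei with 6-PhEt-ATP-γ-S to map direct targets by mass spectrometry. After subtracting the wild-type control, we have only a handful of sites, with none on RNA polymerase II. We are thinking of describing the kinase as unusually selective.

Best answer: I would suspect underlabeling before claiming selectivity. A good drug response doesn't guarantee enough activity in isolated nuclei. Put a tagged CDK13 construct with the same mutation into your clone, show that kinase levels rise, and make sure cyclin K co-precipitates. Relabel, and rerun the spectrometry once a blot shows more specific thiophosphorylation. You might recover several times as many sites, though support for that estimate is limited. Search polymerase II's noncanonical repeats, which trypsin can cut. Then see whether candidates decline when you inhibit the original clone, as overexpression can mislead.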